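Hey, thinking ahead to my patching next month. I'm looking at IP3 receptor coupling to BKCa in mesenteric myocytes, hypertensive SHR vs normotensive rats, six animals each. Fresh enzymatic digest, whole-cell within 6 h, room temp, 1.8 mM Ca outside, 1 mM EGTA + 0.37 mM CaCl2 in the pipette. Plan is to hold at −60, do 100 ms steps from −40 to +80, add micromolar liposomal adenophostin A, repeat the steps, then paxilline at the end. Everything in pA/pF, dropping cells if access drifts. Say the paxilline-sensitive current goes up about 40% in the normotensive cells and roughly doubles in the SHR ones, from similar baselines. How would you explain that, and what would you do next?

Let's follow one myocyte. After digestion and a few hours' wait, we break in and dialyse it toward roughly 100 nM free calcium. That is near its resting level, so its stores can keep loading. Could the hours or dialysis create our result? Drift would need to be large and strain-dependent, which seems unlikely with similar baselines, stable access and matched timing.

Next the liposomes arrive. Their lipid could alter gating or admit calcium, but to explain the difference it would have to add roughly 60% of baseline current selectively in SHR cells. Substantial leakiness should also show in the holding current at −60 mV. With that steady, a potent IP3 receptor agonist is much the likelier cause, and empty liposomes will confirm it cheaply.

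Then the receptors open. EGTA binds calcium too slowly to intercept it over tens of nanometres, so nearby BKCa channels still feel the release. We therefore can't assume that the effect is calcium-independent or reflects physical contact.

We'd read this as stronger functional coupling from IP3 receptors to BKCa in SHR cells, most likely through greater local calcium release or more responsive channels, perhaps as a brake on raised tone. Next we'd run time-matched empty liposomes, block the receptors with pipette heparin, and replace EGTA with 10 mM BAPTA at the same free calcium. If BAPTA abolishes the difference, we compare store content, release and BKCa calcium sensitivity. If it survives, including after store depletion, we pursue direct coupling with proximity ligation and co-immunoprecipitation.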